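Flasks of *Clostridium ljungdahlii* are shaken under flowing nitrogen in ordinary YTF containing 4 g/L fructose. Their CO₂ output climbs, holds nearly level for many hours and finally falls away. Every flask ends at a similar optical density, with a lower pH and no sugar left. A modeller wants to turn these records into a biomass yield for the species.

New cells need iron. Once it runs out, existing cells keep fermenting, so the rate flattens yet sugar still disappears, without any need for acid inhibition.

If each unit of iron supports b units of CO₂ before this plateau, cumulative CO₂ at onset is b × (background + added iron), or a + b × added iron. Fit this across doses that plateau. Growth lasting until sugar exhaustion requires adding (expected total CO₂ − a)/b.

Plain YTF forfeits roughly 40% of the biomass. Lots vary, so try 20 µM iron(II) and verify that the plateau vanishes before calculating yield.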